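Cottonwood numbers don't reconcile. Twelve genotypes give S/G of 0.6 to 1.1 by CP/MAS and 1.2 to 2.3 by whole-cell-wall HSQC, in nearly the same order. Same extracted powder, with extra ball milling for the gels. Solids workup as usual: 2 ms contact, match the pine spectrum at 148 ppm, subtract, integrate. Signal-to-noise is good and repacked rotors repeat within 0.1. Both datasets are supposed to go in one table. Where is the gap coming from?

Most of the gap probably comes from the pine subtraction, which can roughly halve S/G and compress its range while preserving ranking and repeatability. Pine has its own shoulder near 153 ppm, so subtracting it probably removes real S signal. Free phenolic syringyl units near 148 ppm also get counted as G.

Refit the unsubtracted spectra with pseudo-Voigt peaks at 153 ppm for S and 148.5 and 146.5 ppm for G, plus any overlapping neighbours. Settle positions, widths and shapes on one representative spectrum, then lock them and fit all twelve with only amplitudes free. Divide the S area by the summed G areas, with no carbon-count correction. This may not close the gap in every lab, so repeat with different starting values, inspect the residuals and compare with your HSQC.

HSQC may widen the gap from the other side, since it underrepresents condensed, poorly mobile lignin, which tends to be G-rich. Check that you halved S2/6 and compared it with G2 alone, because omitting that would also give a twofold difference. Contact time and extra milling should matter less.

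If a gap remains, run thioacidolysis or nitrobenzene oxidation on low, middle and high genotypes, although both favour S, and try contact times from 0.5 to 8 ms on one sample.

In the table, give HSQC beside the fitted ratios if they hold up, naming each method. Label any old values you keep as apparent S/G by CP/MAS subtraction. Report the rank correlation, and don't rescale one to match the other.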